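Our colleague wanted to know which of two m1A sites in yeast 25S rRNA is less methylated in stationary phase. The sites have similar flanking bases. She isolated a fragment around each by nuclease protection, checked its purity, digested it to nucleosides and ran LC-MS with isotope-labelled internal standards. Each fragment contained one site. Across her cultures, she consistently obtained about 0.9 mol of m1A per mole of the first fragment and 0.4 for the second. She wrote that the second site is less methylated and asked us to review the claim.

The question for a comparison like this is whether a methyl group is equally likely to be counted at both positions. That cannot be assumed when the numbers come from reverse transcription stops and mismatches. The enzyme sometimes passes m1A and inserts the correct T, and it can do so much more often at one site than another, even when their flanks are similar. A weaker signal then cannot establish lower methylation.

Her measurements, however, come from free nucleosides, and no reverse transcriptase was involved. After complete digestion, m1A is the same compound whichever fragment supplied it, and the labelled standards correct for differences in instrument response. Because she separated the fragments first, each value belongs to a single site.

The usual calculation therefore applies. Multiplying the molar m1A/A ratio by the number of adenosines in each fragment gives occupancies of about 90% and 40%. That gap is well beyond the roughly 10% error expected of the measurement. Her conclusion stands, and she should report it with the variation between cultures.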